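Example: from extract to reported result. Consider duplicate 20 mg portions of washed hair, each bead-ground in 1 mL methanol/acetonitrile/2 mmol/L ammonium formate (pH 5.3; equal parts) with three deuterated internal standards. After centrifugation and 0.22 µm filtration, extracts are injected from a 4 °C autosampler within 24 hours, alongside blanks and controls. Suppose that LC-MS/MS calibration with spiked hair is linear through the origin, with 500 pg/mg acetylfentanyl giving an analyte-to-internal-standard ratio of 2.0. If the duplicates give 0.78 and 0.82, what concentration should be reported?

I'll start with the calibration. A line through the origin with a ratio of 2.0 at 500 pg/mg means that each unit of ratio represents 250 pg/mg. The duplicates then correspond to 195 and 205 pg/mg, which differ by 5% of their mean. Since the calibrators are spiked hair taken through the same preparation, the hair mass and extract volume are already accounted for.

Could acetylfentanyl decay while waiting for injection, making later samples read low? To lose even 10% in 24 hours, it would need a half-life of about a week or less. Its amide resists hydrolysis, its amine is largely protonated, and a mildly acidic, mostly organic solution at 4 °C is a gentle environment. I'd expect far slower loss than that. Controls waiting in the same tray would also reveal meaningful drift, so I see no reason for a correction.

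I also wonder whether three internal standards are enough, since the one used may not be labelled acetylfentanyl and could experience different ion suppression. However, any consistent difference in response is built into the hair calibration. Only a difference peculiar to this hair, affecting analyte and standard unequally, would bias the ratio. It would need to approach roughly 15–20% to exceed ordinary assay uncertainty, and nothing here suggests that in a fairly dilute extract of washed hair.

I would take the mean ratio of 0.80, multiply by 250 pg/mg, and report 200 pg/mg acetylfentanyl in the washed hair, equivalent to 0.20 ng/mg.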